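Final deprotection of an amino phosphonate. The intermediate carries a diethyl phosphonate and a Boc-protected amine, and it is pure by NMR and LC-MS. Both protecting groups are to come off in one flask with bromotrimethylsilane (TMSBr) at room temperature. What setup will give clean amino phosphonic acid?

Put both 3-mercaptopropyl silica and triethylamine in the flask before the TMSBr. Ester cleavage releases ethyl bromide, which can irreversibly ethylate the freed amine even at room temperature without base. The thiol traps it, presumably helped by triethylamine. Start with three to four equivalents each of thiol and base in dry acetonitrile under nitrogen. Add about eight equivalents of TMSBr at 0 °C, then stir at room temperature until deprotected. Filter, evaporate, hydrolyze in aqueous methanol and desalt. Evidence is limited, so try a small portion and check for N-ethyl protons near 3.2 ppm.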